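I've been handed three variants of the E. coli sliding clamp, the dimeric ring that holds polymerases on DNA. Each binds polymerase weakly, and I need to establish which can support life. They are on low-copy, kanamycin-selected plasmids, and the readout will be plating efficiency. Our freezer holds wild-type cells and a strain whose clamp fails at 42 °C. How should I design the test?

Heat would disable the host's version without necessarily disposing of it, and whatever stays can still act. In fly embryos, immobilised blood cells disturb the nerve cord more than absent ones, probably by continuing to deposit collagen.

That tells me to look, but not which way I'd err. A resident might outcompete weak binders for polymerase. For the clamp, though, it can hide defects, apparently through mixed rings, so I could pass a variant that is lethal alone. Findings differ across labs and proteins, so I'll check.

I'll exchange each plasmid for a covering wild-type plasmid in a clamp deletion strain, verifying that survivors contain only the variant. I'll plate at 30 and 42 °C beside the temperature-sensitive host carrying identical constructs, and call a variant sufficient only if it works as the sole clamp.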